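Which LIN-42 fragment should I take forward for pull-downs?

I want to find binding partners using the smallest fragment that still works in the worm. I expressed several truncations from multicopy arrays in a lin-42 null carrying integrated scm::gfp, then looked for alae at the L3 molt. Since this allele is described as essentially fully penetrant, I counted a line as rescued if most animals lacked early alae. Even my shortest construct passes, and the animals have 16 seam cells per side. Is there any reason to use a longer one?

You cannot choose yet, because your host strain may pass that rescue test with no construct at all. A lin-42 null carrying scm::gfp is expected to make almost no precocious alae. The penetrance you quoted belongs to unmarked animals, and normal seam counts are no reassurance, since they persist when the reporter suppresses alae.

Start by putting your uninjected host next to the unmarked null. Hatch both onto food at low density, because starvation also weakens the phenotype. Expect to lose about three quarters to early arrest, and plate more than four times the number you need. Track a few larvae through their molts to verify that vulval invagination identifies the L3 molt.

At that stage, use DIC to sort alae into absent, partial and complete. Apply Fisher's exact test to the proportion with any alae and, separately, the proportion with complete alae. Around 20 worms of each genotype will show gross suppression. For ranking fragments with intermediate activity, budget around 100, which gives roughly ten percentage points of precision near 50%.

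If the host is suppressed, your existing scores cannot establish rescue. In either case, confirm the constructs in the unmarked null before committing to one. You can still count cells in the GFP strain. If you need fluorescence while scoring, try elt-5::his-24::mCherry and validate it against unmarked mutants too. It seems to leave alae largely intact despite also being hypodermal, so expression pattern will not tell you which markers are safe.

Finally, include a promoter-only array, especially where rescue is weak, because your constructs are themselves multicopy. Extra promoter copies might soak up a factor needed for early alae, although that explanation is untested and your arrays may be harmless.

Take forward the shortest fragment that clearly outperforms this control in animals without the seam reporter.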